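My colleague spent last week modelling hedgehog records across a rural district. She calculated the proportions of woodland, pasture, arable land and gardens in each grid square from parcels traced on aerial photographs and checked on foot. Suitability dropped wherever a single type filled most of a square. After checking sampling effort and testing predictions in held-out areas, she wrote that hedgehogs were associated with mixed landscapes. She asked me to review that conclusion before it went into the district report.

The conclusion can go in as written. What decides this is the origin of her proportions.

When class values are produced by pooling several classified maps, a square without a dominant class may simply be one on which the maps disagree. A model can then follow classification uncertainty while appearing to reveal a taste for mixed ground. In that situation I would ask for a map of the highest class value per square, and whether the suitable squares scored low against the background.

Here, each value is the measured area of parcels whose identity was confirmed on foot. Agreement between maps never enters the number. A square recorded as one quarter woodland has about that much woodland, and a square with no dominant type really contains several. A certainty check would therefore add nothing.

She has already made the ordinary checks on effort and prediction. I recommended that she include the response curves, give the size of the squares so that readers know the scale of the association, and submit the report.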